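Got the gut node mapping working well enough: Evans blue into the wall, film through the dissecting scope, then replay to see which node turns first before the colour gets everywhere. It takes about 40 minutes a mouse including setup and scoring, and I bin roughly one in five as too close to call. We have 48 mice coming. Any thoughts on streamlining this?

I'd first check whether all 48 need mapping. If you only need to know which node drains a standard site, your existing videos may already show that following the segment's vessels predicts it. Test that blind on about ten clear recordings. If it holds, use the anatomy and keep dye for doubtful cases.

If each mouse needs its own map, try black Chinese calligraphy ink. Evans blue spreads quickly along the wall and node chain, which is why you're having to film a race. Calligraphy ink stays local and marks the draining node within seconds, so you can usually score with a single look. Don't substitute India ink, which can sit in the gut wall without draining.

1. Pilot the ink (AMI is a suitable brand), starting with it as supplied, with 10 µl under the serosa. Fluorescent beads of roughly 100 to 200 nm are an alternative if you have the optics and carbon would spoil your histology, though drainage can be slower.

2. Inks vary, so check in three or four mice that the deposit stays compact and a node is clearly marked by one minute. If a good bleb doesn't drain, change brand. Follow with Evans blue at the same site to check that it reaches that node first.

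3. For the main run, take one photograph at one minute, with the mouse ID and a ruler in frame, and score them all together afterwards.

4. Stagger the animals, with a second person preparing and monitoring one while you inject another. Six sessions of eight is a reasonable plan, with experimental groups balanced across days.

5. Decide beforehand how to score two marked nodes. Some of your ties may be real shared drainage, and discarding them could bias the map as well as costing nine or ten mice.

If particles would interfere with a later immune readout, keep Evans blue, drop to 1 to 2 µl and call the first node live, replaying only the close ones. Injecting in the middle of one vascular arcade's territory should also reduce ties, since sites near a boundary can drain both ways.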